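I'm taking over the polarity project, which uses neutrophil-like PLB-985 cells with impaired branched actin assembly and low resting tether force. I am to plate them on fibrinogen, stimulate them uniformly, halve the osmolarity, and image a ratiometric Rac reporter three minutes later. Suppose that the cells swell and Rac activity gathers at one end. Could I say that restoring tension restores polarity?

The obvious objection is that incoming water dilutes the reporter, but a ratio largely cancels concentration.

What bothers me more is the unmeasured middle of the argument: bigger, therefore tighter, therefore rescued. A covering with loose material in it can accommodate bigger contents at much the same load.

For these cells, doubling the volume takes about 60% more surface, and a neutrophil has roughly 100% extra available. Starting at low tension gives me no reason to expect a larger response. I could end up claiming to have repaired a mechanical defect that was still there.

So I couldn't say it. Mild swelling can partly restore Rac polarity in actin-impaired cells while their tether force remains low, with unfolding the probable reason that it fails to rise. Results elsewhere are inconsistent, which means finding out what ours do.

I'll pull a tether from each cell before dilution and again at three minutes, with the same coating and stimulus, and treat a second set with isotonic medium. I need enough pairs to tell no change from a meaningful recovery. If polarity returns without force, I'll consider shape, curvature and osmotic effects, and begin separating them by confining cells at normal osmolarity.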